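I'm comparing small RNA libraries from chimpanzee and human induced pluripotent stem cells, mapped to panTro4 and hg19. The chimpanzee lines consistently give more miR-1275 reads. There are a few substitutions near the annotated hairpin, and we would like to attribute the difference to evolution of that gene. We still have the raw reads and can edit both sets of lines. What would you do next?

Start by testing whether that gene supplies your reads. Both references lack most ribosomal DNA, and in humans miR-1275 also matches a transcript from those repeats. Query each species' telomere-to-telomere assembly with the mature sequence, and remap without discarding ribosomal or multiply aligned reads. Even a heavily transcribed hit is only a possible source. The origin of mature miR-1275 remains contested, so excise the annotated hairpin in both species, verify the edits, and compare mature levels with unedited cells. Loss justifies pursuing your substitutions, whereas persistence means other sources need examining.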